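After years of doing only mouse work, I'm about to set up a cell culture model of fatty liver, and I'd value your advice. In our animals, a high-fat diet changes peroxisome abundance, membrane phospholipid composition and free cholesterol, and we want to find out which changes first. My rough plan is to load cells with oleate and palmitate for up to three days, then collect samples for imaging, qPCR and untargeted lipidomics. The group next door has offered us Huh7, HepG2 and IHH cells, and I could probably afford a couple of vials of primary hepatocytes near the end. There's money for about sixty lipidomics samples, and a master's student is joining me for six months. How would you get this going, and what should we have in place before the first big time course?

I'd skip IHH. It lacks the peroxisomal import receptor PEX7, so plasmalogens are deficient, distorting phospholipid composition and possibly cholesterol handling. Start with Huh7, which loads and images well, after a short student pilot against HepG2. Check plasmalogens in both against control skin fibroblasts, since HepG2 can be very low too. Switch if HepG2 has adequate plasmalogens and a clearer peroxisome response. Human cells respond less to PPARα activation than mouse liver, so establish this first.

Try 200 µM oleate plus 100 µM palmitate on fatty-acid-free BSA, refreshed daily. Before scaling up, have one serum lot, viability above 90% at 72 hours, stable reference genes and automated PMP70 and droplet counting. Add a dedicated free cholesterol assay, which untargeted lipidomics handles poorly.

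Collect at 2, 8, 24 and 72 hours with time-matched BSA controls, plus baseline, in four independent experiments. That uses 36 lipidomics samples, leaving six for piloting extraction and checking plasmalogens, and 18 for confirmation in primary hepatocytes. Freeze extra early time points, since phospholipids can change within hours.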